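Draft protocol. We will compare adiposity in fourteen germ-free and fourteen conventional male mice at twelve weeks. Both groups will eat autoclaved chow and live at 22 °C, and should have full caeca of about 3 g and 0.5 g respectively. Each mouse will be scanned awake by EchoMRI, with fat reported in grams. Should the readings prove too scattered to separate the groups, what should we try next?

Comments. Before adding animals, consider that your fat figure comes from a signal collected over the whole body. Anything else that responds similarly gets counted too, and the scarcer the target, the worse the inflation. Microscopists meet this with fluorescent voltage sensors: internal compartments glow, probably because they are acidic, and distort a whole-cell reading meant to describe only the surface.

Your germ-free mice carry a caecum about as heavy as their entire 2–4 g of fat. EchoMRI scores its contents inconsistently as fat, which both widens the scatter and can make lean animals match the controls. More mice would leave that bias intact.

Subtracting the caecum from body weight leaves the fat reading wrong, and rescanning without it introduces another artefact, raising readings in conventional mice. Make dissected depots the primary outcome:

1. Keep the live scan for lean mass.
2. At the cull, have one person weigh each mouse, then remove and weigh its full caecum.
3. Have a second, blind to group and caecal size, weigh the interscapular brown, inguinal and visceral fat, cut to fixed boundaries.
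4. Compare each depot in grams, with lean mass as a covariate.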